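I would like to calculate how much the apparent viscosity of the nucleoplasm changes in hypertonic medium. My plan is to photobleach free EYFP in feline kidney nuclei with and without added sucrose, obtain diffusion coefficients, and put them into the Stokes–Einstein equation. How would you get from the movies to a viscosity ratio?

It is tempting to invert the ratio of coefficients from the instant-bleach formula. However, even a few percent of slow EYFP, if present, could then masquerade as thicker nucleoplasm.

First simulate your real bleach timing, using normal and shrunken nuclear outlines. Labs disagree about slow pools, so test one component in each medium, accepting two only if that cures a reproducible misfit. Chromatin hindrance can also resemble two components, so keep the word "apparent". Calculate the viscosity ratio from the fast or only coefficients, and list any slow fractions separately.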